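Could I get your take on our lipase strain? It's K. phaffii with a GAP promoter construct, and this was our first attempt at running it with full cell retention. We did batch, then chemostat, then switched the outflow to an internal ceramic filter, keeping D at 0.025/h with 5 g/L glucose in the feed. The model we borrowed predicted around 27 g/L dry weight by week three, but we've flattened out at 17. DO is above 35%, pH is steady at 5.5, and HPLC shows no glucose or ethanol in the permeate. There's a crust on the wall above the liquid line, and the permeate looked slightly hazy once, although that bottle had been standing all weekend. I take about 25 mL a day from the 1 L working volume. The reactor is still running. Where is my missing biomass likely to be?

A good part of it has probably left in your samples. Taking 25 mL a day at 17 g/L removes about 0.43 g daily, and replacing that uses roughly a quarter of your 3 g daily glucose supply. If the model assumes no withdrawals, that could explain around half the gap. Rerun it with a bleed of 0.025 per day, and cut routine sampling to about 5 mL, using permeate for the chemistry.

Next I'd suspect the borrowed parameters, because a lipase producer may need more maintenance energy than the model's strain. Assuming a yield of 0.55 g/g, your plateau implies about 5.5 mg glucose/g/h, which is plausible. Confirm the feed rate by weight and measure viability before refitting, since death and lysis also look like maintenance.

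Before blaming the strain, check how long the chemostat ran. In K. phaffii, a prolonged slow chemostat can raise maintenance during retention and so lower the plateau. There's no known cutoff, but if yours went well past 12 days (about seven volume changes), switch at day 12 next time and compare.

The crust could hold another gram or more, and in this vessel each gram is 1 g/L. Photograph it now, tighten foam control, and scrape, dry and weigh it at shutdown.

A filter leak is least likely, as weekend haze is often precipitate or growth in the bottle. Spin down 50 mL of fresh permeate, examine any pellet and plate some. If you find appreciable yeast, check the seals and replace the filter.

Keep the reactor running meanwhile. With your sampling, the plateau corresponds to growth of about 0.001/h, which is already useful data.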